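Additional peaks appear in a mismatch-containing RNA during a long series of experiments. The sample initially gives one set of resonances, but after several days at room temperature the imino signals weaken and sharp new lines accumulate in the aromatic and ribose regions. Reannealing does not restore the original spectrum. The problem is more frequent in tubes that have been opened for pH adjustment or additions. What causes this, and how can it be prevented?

The likeliest cause is RNase contamination introduced when the tubes are opened. Cleavage destroys base pairing and releases short fragments that give sharp lines, which reannealing cannot reverse. A shared pH electrode is the prime suspect, followed by added stocks, pipettes and fingers.

Chemical hydrolysis is the other candidate, particularly at a flexible mismatch. It is promoted by high pH, divalent metals and heat, so avoid overshooting with NaOH or annealing with magnesium present.

Confirm cleavage on a denaturing 20% polyacrylamide gel beside untouched material. To find the source, incubate fresh RNA overnight with each stock, and with buffer that has touched the electrode, alongside a clean control. Loss in particular aliquots identifies the culprit, while similar loss throughout points to the buffer conditions or the RNA stock itself.

For prevention, set the pH by exchanging into fresh RNase-free buffer, and measure it only on aliquots that you discard. Use gloves, filter tips and single-use stocks. Work near pH 6 to 6.5, with 0.1 mM EDTA unless metals are needed, and freeze the sample between sessions. Use new tubes and caps, or treat them with RNase decontaminant and rinse thoroughly, since autoclaving alone is unreliable.

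Replace or repurify affected samples, and interleave quick 1D spectra during long runs so you know which data predate the damage.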